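Dear student,

An immunologist would naturally assume that cells sorted with the standard dendritic cell markers are dendritic cells. Yet in mouse marrow grown with the factor FLT3L, those markers also collect precursors. These swallow antigen avidly, and the dendritic cells get the credit.

Fly geneticists likewise trust moody-GAL4, a genetic switch, to target glia on the brain's surface. In young larvae it also operates in many deeper glia, so an effect can be assigned to the wrong cells. In both cases, a label's reputation has travelled further than its testing. Now to your project.

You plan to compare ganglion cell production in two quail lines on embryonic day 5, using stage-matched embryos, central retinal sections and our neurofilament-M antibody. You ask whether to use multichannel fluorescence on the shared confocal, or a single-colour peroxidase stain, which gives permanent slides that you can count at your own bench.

Your antibody, like the sorting markers and the switch, would decide identity alone, and other young neurons could be the unnoticed extras. A line that simply makes neurons sooner might then seem to favour ganglion cells.

In chick, neurofilament-M and RA4 both temporarily label precursors of all retinal neuron classes. Some also migrate towards the vitreous, so shape and location are no help. For quail this is only my suspicion, but choose fluorescence, which lets you test it. Co-stain for AP2α, a marker of many amacrine cells, and look for overlap. Then validate the chick rule, which holds through about day 6: count Islet1-positive nuclei lacking Prox1. The first cholinergic amacrine cells also satisfy that rule and lack AP2α. Since quail develop faster, stain for choline acetyltransferase even on day 5, and leave positive cells out.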